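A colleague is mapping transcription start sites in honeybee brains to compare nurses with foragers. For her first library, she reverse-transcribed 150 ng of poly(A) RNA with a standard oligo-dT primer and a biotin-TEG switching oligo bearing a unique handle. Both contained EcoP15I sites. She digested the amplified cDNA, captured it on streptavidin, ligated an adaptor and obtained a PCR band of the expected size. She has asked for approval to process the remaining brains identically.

One change should come first: the oligo-dT primer should also carry 5′ biotin-TEG, as should both primers used to make double-stranded cDNA. This suppresses byproducts containing the reverse-transcription primer's sequence.

Her band does not exclude such products. One untested explanation is that the enzyme copies the primer to its exposed end and then switches templates. The result would have biotin and the correct handle, and could pass through the beads, PCR and gel alongside real tags. A bulky end group would obstruct that switch.

She may object that a second biotin spoils the selection of start sites. Fragments from the poly(A) end will indeed bind, but her final PCR requires a handle they do not have. The objection would hold if the oligos shared a handle or if beads were her only selection.

How much she will gain is uncertain, because the evidence is slim. She should remake one library from the same RNA, sequence both shallowly, and divide primer-containing reads, in either orientation, by total reads before any filtering.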